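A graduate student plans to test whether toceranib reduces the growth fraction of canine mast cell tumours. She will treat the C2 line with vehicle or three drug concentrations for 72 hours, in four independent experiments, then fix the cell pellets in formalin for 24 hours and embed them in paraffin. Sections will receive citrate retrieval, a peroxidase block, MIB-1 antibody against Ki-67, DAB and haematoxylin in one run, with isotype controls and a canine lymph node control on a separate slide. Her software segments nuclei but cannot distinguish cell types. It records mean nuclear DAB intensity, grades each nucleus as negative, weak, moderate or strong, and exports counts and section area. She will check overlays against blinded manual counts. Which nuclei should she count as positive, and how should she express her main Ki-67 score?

Growth fraction means the proportion of cells that are in cycle, so the score needs a yes or no decision for each nucleus. Ki-67 abundance varies through the cycle, tending to be low in G1 and highest around mitosis. A weakly stained nucleus can therefore belong to a cycling cell. Counting only moderate and strong nuclei, or weighting them in an H-score, would mix the number of cycling cells with their phase and the strength of the DAB reaction.

What about the software's inability to distinguish cell types? In a tumour biopsy this would matter, because stromal cells and eosinophils could make up much of the count. Her pellets contain only C2 cells, so every intact nucleus belongs in the denominator. Section area is a poor substitute. If treatment shrank cell diameter by just 10%, the number of cells per unit area could rise by roughly a quarter with no change in proliferation.

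Timing should be adequate, since Ki-67 declines over hours to a day or so after cells leave the cycle, and she treats for three days. Formalin should penetrate a pellet a few millimetres across well within 24 hours, and the single staining run limits differences between groups. Having the lymph node on a separate slide is a small concern, because the vehicle pellets should also show abundant staining. Apoptotic fragments could be mistaken for nuclei, but her blinded comparison with the overlays should reveal that.

Counting noise is also small. With 1,000 nuclei and half of them positive, the standard error is about 1.6 percentage points, probably less than the variation between cultures. Her real sample size is therefore the four independent experiments.

We can be confident that the usual approach is right here, and she should go ahead. She should count every nucleus with specific staining above background as positive, whether weak, moderate or strong, using one threshold throughout. Her main score should be the Ki-67 labelling index, the positive nuclei as a percentage of all intact nuclei counted, with one value per treatment in each experiment.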